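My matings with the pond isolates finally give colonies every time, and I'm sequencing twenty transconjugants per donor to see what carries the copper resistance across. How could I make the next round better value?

I would sequence fewer transconjugants per donor and spend the savings on more donors and on long reads. Twenty from one mating will mostly show you the same element repeatedly, and some may be siblings from a single transfer.

Use the current batch to set the number. If all twenty from a donor carry the same unchanged element and it transfers efficiently, two or three will do next time. Take them from independent matings, kept as short as will reliably give colonies, to limit siblings.

If a donor has several plasmids and transfers rarely (around 10^-7 per donor or lower), divide your colonies among two or three recipient lineages, such as DH5α, HB101 and a non-K-12 strain. Rare transfers can involve fusions or transpositions, and one recipient may yield a product that another hides. This doesn't hold everywhere, so check with parallel matings from one or two donors first, scoring each recipient separately.

You can still pick and freeze twenty per recipient, but sort them cheaply first. Confirm that they are the recipient, then compare copper MICs, unselected antibiotic or metal resistances, and PCRs for the replicons and copper genes found this round. Sequence one or two of each type, plus anything resistant that is negative in your PCRs. Screening twenty gives you nearly a 90% chance of including a type that makes up a tenth of transfers into that recipient, whereas three picked blind give only about 27%.

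Get a closed long-read assembly of each donor, and sequence each recipient stock once. Short reads at 30 to 50 times coverage will then show which donor DNA each transconjugant received. Use long reads on representatives too, because copper clusters often sit among repeated insertion sequences that break short-read assemblies, hiding whether they travelled on their original plasmid, a cointegrate or an integrative element. Extract total DNA so that you see chromosomal insertions, and avoid stringent size selection, which loses small plasmids.

Keep recipient-only controls on the same batch of copper plates, as copper toxicity shifts with medium and pH, and tolerant background colonies waste sequencing. Record transfer frequencies while you are there, and try one onward mating per type from a common plasmid-free host to see whether the element moves without the original donor's help. A large jump in frequency suggests that a rare rearrangement limited the first mating.

Deeper sampling remains worthwhile for any donor that yields several different arrangements, or if rare routes of transfer are your main interest, but spread it across recipients.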